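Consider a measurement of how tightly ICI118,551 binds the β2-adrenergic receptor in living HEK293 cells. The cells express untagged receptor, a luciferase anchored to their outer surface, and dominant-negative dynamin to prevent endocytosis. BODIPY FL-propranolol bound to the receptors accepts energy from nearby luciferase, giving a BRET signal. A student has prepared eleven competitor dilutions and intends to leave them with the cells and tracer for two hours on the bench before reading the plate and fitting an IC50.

That IC50 would wrongly treat every signal change as a change in occupancy. Bystander BRET also depends on surface receptor density, and blocking endocytosis does not stop receptors arriving. At room temperature, low ICI118,551 concentrations lift the signal above tracer alone, making a sigmoid fit unreliable. Receptor externalization is a plausible but untested cause.

Incubate for the two hours on ice, which restores a normal curve, and read promptly. Subtract the tracer-free ratio, normalize to tracer alone, and fit only if the decline is monotonic. Never conceal a rise by deleting points or constraining the top plateau.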